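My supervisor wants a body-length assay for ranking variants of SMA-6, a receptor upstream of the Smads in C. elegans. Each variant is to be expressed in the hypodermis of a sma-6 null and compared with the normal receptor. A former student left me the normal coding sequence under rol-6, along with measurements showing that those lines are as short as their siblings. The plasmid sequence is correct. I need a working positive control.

The promoter is my first suspect. Collagen drivers like rol-6 and dpy-7 can fail to restore length with Smads while working perfectly well for cuticle genes, and a receptor in that pathway might share the problem. Injecting more of the old plasmid is unlikely to help.

I will verify the cassette under the sma-6 promoter, then move it behind elt-3. Partial rescue would serve, provided it repeats across lines. Before concluding that hypodermal receptor does nothing, I will also compare myo-2 plus marg-1 constructs with and without the hypodermal plasmid. Growth beyond the pharyngeal effect would point to a hypodermal contribution.

Each condition gets several lines, sorted by fluorescence as larvae. I will take final lengths when every synchronized worm is laying, roughly 120 hours from the egg at 20°C, and calculate 100 × (array-positive mean / array-negative mean − 1).

Reports on these drivers conflict, and I am extending advice about Smads to a receptor. I will measure the elt-3 and rol-6 lines together before cloning any variants.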